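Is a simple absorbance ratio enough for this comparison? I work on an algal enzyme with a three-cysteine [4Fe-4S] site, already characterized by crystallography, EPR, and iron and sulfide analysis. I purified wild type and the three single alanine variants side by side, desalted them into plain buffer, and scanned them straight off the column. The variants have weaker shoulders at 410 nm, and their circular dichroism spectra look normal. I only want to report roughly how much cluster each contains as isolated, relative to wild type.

Yes, the ordinary ratio suits your purpose.

Such spectra can mislead when proteins have first been reconstituted with excess iron and sulfide. That treatment can fill a site that lacks a ligand, making a defective variant look almost like wild type. You scanned yours straight off the column in plain buffer, so nothing had a chance to refill the sites. You can read the weaker shoulders in the usual way, as less bound cluster.

Here is how to work up the data.

1. Subtract the buffer blank, and make sure that the readings at both 280 and 410 nm are within the instrument's linear range.
2. Inspect the baselines for scattering. Aggregates raise apparent absorbance, so spin and rescan any cloudy sample.
3. Check on a gel that purity is similar, because contaminating protein adds to A280 and lowers the ratio.
4. Calculate A410/A280 for each sample, and divide each variant's value by that of the wild type purified beside it. Handling them together should have matched their air exposure.
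5. Repeat with independent preparations, and give the mean and spread. Show the spectra normalized at 280 nm on the same axes.

Label the result as estimated cluster occupancy relative to wild type, as isolated. Wild type may itself be only partly loaded, so this is not an absolute number of clusters per protein. The ratio also cannot distinguish poor loading in the expression host from loss during purification, or prove that the cluster remaining in a variant is of the same type.

Your structure already identifies the ligands, and you are not relying on any variant as a cluster-free control. You therefore need no further mutants or treatments to answer this question. Go ahead and report the ratios.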